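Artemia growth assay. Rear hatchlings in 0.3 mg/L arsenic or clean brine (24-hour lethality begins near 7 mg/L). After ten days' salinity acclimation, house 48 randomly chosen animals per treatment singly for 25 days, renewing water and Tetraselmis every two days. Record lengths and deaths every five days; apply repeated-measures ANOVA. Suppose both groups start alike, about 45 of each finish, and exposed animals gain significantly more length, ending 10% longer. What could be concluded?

My first thought is that arsenic might kill the small animals and leave a larger-looking group behind. But only about three of 48 are lost per treatment. Even if those were exactly the three smallest, removing them would raise the mean by roughly 0.13 standard deviations. With a length spread of perhaps 10–15%, that is 1–2%, and it assumes no similar selection among controls. A 10% shift would need something like half the animals removed from the bottom. Earlier deaths during acclimation could have filtered the pool, but the groups start alike and I am comparing gains within individuals, so I see little support for that explanation.

Next I consider sex, since females grow longer in sexual Artemia. Random sampling would typically leave the groups differing by about ten percentage points in female share. Even with females roughly 20% longer, that contributes around 2%, which is also well short.

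Then I ask whether food could run out unequally. Animals housed singly gain nothing from a neighbor's death, and both groups get fresh algae every two days. Arsenic might alter the algae or associated bacteria between renewals, but there is little time for the rations to diverge, and any such change would still be an effect of the treatment. It would bear on the mechanism. The dose is about one twenty-third of the concentration where acute lethality begins, so good survival alongside a sublethal response is reasonable.

I would conclude that 0.3 mg/L arsenic increased growth in length under these conditions, giving animals about 10% longer, with no evident survival cost over the 25 days. Selective death cannot account for that. The result is compatible with low-dose stimulation, but one concentration cannot establish a hormetic curve, and greater length does not by itself show better reproduction or lifetime fitness.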